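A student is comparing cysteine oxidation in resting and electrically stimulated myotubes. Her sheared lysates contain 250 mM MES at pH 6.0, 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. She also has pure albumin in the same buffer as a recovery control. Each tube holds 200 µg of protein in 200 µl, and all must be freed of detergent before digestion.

She should perform SP3 capture without changing the pH.

**1. How does she bind the protein?** She mixes in 40 µl of carboxylate magnetic beads at 50 µg/µl, then 400 µl of absolute ethanol, shaking for five minutes after each addition before magnetic separation.

**2. How much albumin should escape?** She should expect under a tenth, and can verify this on a supernatant gel.

**3. Why do charge repulsion and native solubility suggest much more?** Both overlook the likely driving force, which is aggregation of unfolded protein as ethanol weakens detergent binding.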